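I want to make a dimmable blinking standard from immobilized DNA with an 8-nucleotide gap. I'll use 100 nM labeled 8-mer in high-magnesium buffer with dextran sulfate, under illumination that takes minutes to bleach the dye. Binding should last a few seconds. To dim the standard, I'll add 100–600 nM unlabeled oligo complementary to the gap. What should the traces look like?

Bleaching is the usual worry, but a dye that lasts minutes will seldom fail during a visit of seconds. I'd think instead about having two species after one site. A newcomer may hasten the occupant's departure as well as take vacancies, possibly by getting in where the contact loosens. Your dimming oligo could therefore give briefer blinks as well as fewer, and a standard certified with the probe-only duration would overstate its on-time.

Expect dwell to fall along with total binding. At your concentrations this can be marked, even with no designed toehold, although the cause is unsettled and not every lab sees it. To check, run 0, 100, 300 and 600 nM of the matched oligo, then a separate single-mismatch series, which should suppress binding much less. Measure dwell, event frequency and localizations per molecule throughout. Give each dimming level its own measured duration, and quote a common one only if the dwells stay flat.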